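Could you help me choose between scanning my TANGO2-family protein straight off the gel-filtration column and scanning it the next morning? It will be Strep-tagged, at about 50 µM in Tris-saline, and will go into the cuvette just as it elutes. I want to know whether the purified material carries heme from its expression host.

People often fear that a His-tag will drag heme along, but your Strep-tag removes that concern. Your choice does resemble cases in which an early reading mistakes a slow reaction for none. When a TANGO2-family protein is mixed with ferric hemin without reductant, its Soret peak can take over four hours to appear, so a prompt scan misleads.

For that to happen, binding must still be in progress. You are adding no hemin, and any heme that travelled through the column with your protein is already bound. Waiting cannot supply more.

Scan straight away, from 300 to 600 nm, against column buffer. Look for a Soret band near 412 nm, and report its height relative to 280 nm as a description of the protein as purified.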